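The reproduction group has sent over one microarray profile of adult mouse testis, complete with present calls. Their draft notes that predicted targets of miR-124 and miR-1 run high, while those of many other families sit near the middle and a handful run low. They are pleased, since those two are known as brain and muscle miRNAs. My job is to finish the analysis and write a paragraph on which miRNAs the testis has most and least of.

The brain and muscle story is appealing, but I can't use it to write "least". Raised groups often contain miRNAs typical of other organs, yet overall they aren't detectably scarcer than the unshifted group. Plenty of those middle families may be just as rare. I'll plot 3′UTR length and GC content by group, because raised sets tend to be long and GC-poor, though that isn't a proven cause.

The low handful is where I can say something. I'll restrict to present genes and conserved TargetScan families with more than 50 expressed targets, with all expressed predicted targets as my reference. Each family gets one-sided Wilcoxon and Welch tests for reduced log signal, plus its ratio of targets below to above the reference median. I'll keep those supported at least twice, using p < 0.1 and a comparable number of top ratios, then check random sets and an independent testis array.

My paragraph will name those families as likely active. If miR-124 and miR-1 stay high, they join the middle families under "no detected repression". Anything stronger needs RT-PCR.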